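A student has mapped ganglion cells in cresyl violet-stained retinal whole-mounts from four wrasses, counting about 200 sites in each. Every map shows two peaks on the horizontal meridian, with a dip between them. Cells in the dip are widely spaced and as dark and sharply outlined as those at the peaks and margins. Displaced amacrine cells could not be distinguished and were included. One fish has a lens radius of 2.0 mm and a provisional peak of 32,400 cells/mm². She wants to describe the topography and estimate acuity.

**1. Should she accept the two peaks?**

Yes. A broken streak is suspect when the meridian is paler than the periphery. Thick vitreous can cling there and weaken the stain, so cells are missed and the peak comes out too low, even though peripheral counts look normal. Here, however, cells in the dip and at the peaks are stained as well as those at the margins. Dark, widely spaced cells indicate true low density, and the pattern recurs in all four fish. She can proceed with the slides she has and report two separate areas of high density.

**2. How should she finish the counts?**

She should check that each retina's coefficient of error is below 0.1, adding sites if necessary. She should then resample the peaks at half the grid size, because a coarse grid can miss the densest spot. Her report should state that displaced amacrine cells were included. She should not subtract a uniform percentage for them, since in reef fish they lie mainly outside the specialised regions, and doing so would tend to understate the peak.

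**3. What acuity follows if resampling confirms the provisional peak?**

The focal length f is 2.55 times the lens radius, or 2.55 × 2.0 = 5.1 mm. One millimetre of retina subtends a = arctan(1/f), which is about 11.1 degrees. For peak density D, acuity is √D/(2a), giving 180/22.2, or about 8.1 cycles/degree.

This lies within the 4–27 cycles/degree typical of shallow reef fish. She should repeat the calculation for each fish, then compare her results with cone topography and with related species, allowing for body size. She can report the values as anatomical estimates, noting that behavioural acuity is usually lower.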